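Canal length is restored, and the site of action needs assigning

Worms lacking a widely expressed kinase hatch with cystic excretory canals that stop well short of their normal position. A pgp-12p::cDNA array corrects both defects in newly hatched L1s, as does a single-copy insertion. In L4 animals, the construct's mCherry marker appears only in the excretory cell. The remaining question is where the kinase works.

Possible problem: Rescue at hatching reflects embryonic activity, and pgp-12 reporters are expressed in additional embryonic tissues. L4 images cannot address this, and both constructs share the promoter. Switching to glt-3 raises the same concern.

Check: Image the identical fragment's reporter in whole embryos, before and during canal outgrowth, preferably at matching copy number. False rescue has not been demonstrated, so find out what your construct does.

Remedy: If expression is broader, repeat the rescue using the 785 bp preceding the T28H11.8 start codon. Its expression has been detected only in the excretory cell, from the threefold stage onward. Verify this in your line. Success supports autonomy, whereas failure may reflect late onset.

To test necessity, tag the endogenous kinase with ZF1 and express ZIF-1 from that driver. Confirm loss in the target cell alone. Score hatching and canals in driver-only and tag-only controls. Endogenous ZIF-1 clears tagged proteins from early somatic cells, so use zif-1(gk117) if the kinase is required then.

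Interim wording: "Rescue is consistent with autonomy, but other embryonic tissues may contribute."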